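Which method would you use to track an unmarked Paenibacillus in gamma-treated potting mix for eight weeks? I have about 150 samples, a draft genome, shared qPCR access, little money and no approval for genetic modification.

I'd use dilution plating, with a strain-specific PCR to confirm representative colonies. Gamma treatment should make the starting background low, plates count living cells, and you avoid paying for 150 DNA extractions from an inhibitor-rich material.

Shake 5 g of mix in 45 mL of sterile saline with 0.01% Tween 80 for 20 to 30 minutes. Plate three dilutions on R2A or tenth-strength tryptic soy agar, incubate at 28°C for two to four days, and report counts per gram dry weight. Plating 10 µL drops saves agar if colonies stay compact, but many Paenibacillus strains swarm, so dry the plates well and try 2% agar. Also heat an aliquot at 80°C for ten minutes and plate it, because a steady total can hide a population that has turned entirely to spores.

For identification, compare your draft genome with its closest relatives and design two or three primer pairs giving 80 to 150 bp products from unique, single-copy regions, avoiding mobile elements. Check them with Primer-BLAST and against uninoculated mix. Test about ten colonies per treatment at each date, and multiply the count by the fraction confirmed. Plate identically watered, uninoculated pots throughout, keeping those plates for at least a week, since spore formers and resistant cells such as Deinococcus can survive irradiation and may regrow. Freeze some mix from every sample so that you can change methods later.

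If the pots are open or planted, other organisms may overwhelm the plates within weeks. In that case, use the same primers for SYBR qPCR, with standards made by spiking cells into your mix and extracts diluted tenfold to reduce inhibition. Bead-beat thoroughly to open spores, and remember that dead cells also give a signal. A cheaper option is a spontaneous rifampicin-resistant mutant, plated on 50 to 100 µg/mL rifampicin with cycloheximide against fungi. This usually falls outside GM rules, but ask your biosafety officer and check that it grows and sporulates like the parent.

A two-week pilot under your real conditions will show your recovery and whether plain plates are likely to stay readable. Include a closed jar of moist, uninoculated mix, whatever the gamma dose. If it yields colonies and you need sterile mix, autoclave the batch and retest.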